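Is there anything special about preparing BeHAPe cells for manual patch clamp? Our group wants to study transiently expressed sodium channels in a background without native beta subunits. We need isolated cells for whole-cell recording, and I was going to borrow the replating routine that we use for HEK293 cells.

The borrowed HEK293 routine is the catch, as it presumably involves fresh medium and trituration. Both promote membrane blebs in BeHAPe cells, sometimes making gigaohm seals impossible.

1. Prepare conditioned medium more than a week in advance. Keep a confluent culture in IMDM with 10% serum for a further week, put the medium through a 0.22 µm filter, and store it at 4°C.
2. Release the cells with Versene 24 hours after transfection, then wash and resuspend them in that medium.
3. Put them straight through 10 µm nylon mesh and pipette as little as possible. Its pores are about one cell wide, whereas a 35–40 µm strainer passes clusters.
4. Seed at low density in conditioned medium on several 35 mm plastic dishes, and record 12–16 hours later.
5. Switch each dish to bath solution only when you are ready, and finish in roughly 30 minutes.

The medium and gentle handling matter most. This advice rests on one laboratory's qualitative observations and only reduces blebbing, so inspect the membranes and gauge your yield in a pilot session.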